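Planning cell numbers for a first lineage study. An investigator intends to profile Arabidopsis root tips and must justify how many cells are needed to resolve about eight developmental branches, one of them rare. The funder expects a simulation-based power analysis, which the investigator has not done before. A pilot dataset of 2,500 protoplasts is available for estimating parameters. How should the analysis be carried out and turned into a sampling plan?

Simulate from the pilot, and choose the smallest design that recovers the rare branch in at least 80 to 90% of runs.

Annotate the pilot against a published root atlas, excluding protoplasting-induced genes, and fit scDesign3. Simulate 5,000, 10,000, 20,000 and 40,000 cells, 50 times each, varying the rare branch's frequency and distinctness. Run the intended pipeline, defining success beforehand as a separate, correctly attached branch. Check that simulations of 2,500 cells resemble the pilot.

As a cross-check, 200 cells from a 1% branch requires about 20,000 usable cells. Add 25% for losses and divide them among at least three independent preparations. If the rare branch is absent from the pilot, borrow atlas parameters, and below about 0.5%, consider enrichment by sorting a reporter line.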